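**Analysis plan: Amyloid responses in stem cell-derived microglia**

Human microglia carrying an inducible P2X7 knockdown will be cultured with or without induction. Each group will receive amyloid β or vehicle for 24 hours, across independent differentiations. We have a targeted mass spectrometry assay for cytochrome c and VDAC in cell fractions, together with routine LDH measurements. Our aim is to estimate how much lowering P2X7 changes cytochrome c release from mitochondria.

A quick comparison of cytosolic signals could miss protection by the knockdown, or even report harm. Microglia appear to export released cytochrome c in microvesicles, with loading dependent on P2X7. Uninduced cells could therefore release more while retaining less in their cytosol. Dividing by total cellular cytochrome c still omits the exported protein, so our primary outcome will be mitochondrial loss.

1. We will keep all media regardless of LDH, since intact cells shed vesicles. Cells recovered at 800 × g for 10 minutes at 4°C will join the adherent harvest.
2. We will centrifuge the supernatant at 10,000 × g, initially for 30 minutes. Each vesicle pellet will be lysed and receive a fixed amount of an external protein standard.
3. We will count and fractionate the cells, with digitonin titrated separately for induced and uninduced cultures.
4. We will quantify mitochondrial (M), cytosolic (C) and vesicular (V) cytochrome c in known cell equivalents. Total vesicle protein cannot substitute for V, because similar amounts of vesicles can carry different cargo.
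5. After confirming that treatment leaves VDAC unchanged, we will calculate m = M/VDAC. Each group's loss will be **L = 100 × (1 − m_amyloid/m_vehicle)**, using its own vehicle control.
6. We will report **L(uninduced) − L(induced)** in percentage points, with a confidence interval across differentiations and with C and V alongside.
7. Because degradation or reduced synthesis can also lower M, we will check whether gains in C and V match its decline. If the total is conserved, the change in (C + V)/(M + C + V) should order the groups as L does. If protein is missing, we will assay the leftover medium and label L net depletion.

Evidence for export is narrow and lacks a full mass balance. Before interpreting V, we will test the pellets for mitochondrial markers, since mitochondria and apoptotic bodies can sediment there too.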